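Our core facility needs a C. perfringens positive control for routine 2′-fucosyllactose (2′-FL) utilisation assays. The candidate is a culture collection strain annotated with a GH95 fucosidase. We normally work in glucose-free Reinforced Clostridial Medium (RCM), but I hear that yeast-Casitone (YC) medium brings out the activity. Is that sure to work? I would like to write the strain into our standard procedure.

The medium effect is real: C. perfringens strains that barely touch 2′-FL in RCM do consume it in YC. Your particular strain still has to qualify, since some use the sugar poorly even with a secreted-fucosidase gene.

1. Make YC by leaving the fatty acids and usual sugars out of YCFA medium.
2. Incubate the candidate for 48 h with and without 1% 2′-FL. Include sterile medium and a borrowed, confirmed user.
3. Compare supernatants with 2′-FL, lactose and fucose standards by thin-layer chromatography.
4. Require both loss of 2′-FL and more growth or organic acid than without sugar. Merely splitting it into lactose and fucose does not pass.

If the candidate fails while the borrowed strain consumes the sugar, log "use not detected" under those conditions. Before exploring other media, inspect the genome for a signal peptide on the GH95 and for a fucosyllactose transporter with its binding protein. That exploration is mainly worthwhile with an intact gene and at least one of these.

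Specify YC in your procedure, and adopt this strain only once it passes.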